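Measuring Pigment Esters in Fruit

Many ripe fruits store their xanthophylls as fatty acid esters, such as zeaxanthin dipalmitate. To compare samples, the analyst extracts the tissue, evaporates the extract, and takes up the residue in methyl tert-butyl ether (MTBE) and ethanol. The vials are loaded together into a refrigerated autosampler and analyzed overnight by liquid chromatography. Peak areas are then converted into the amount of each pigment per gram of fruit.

The setting that matters most is the tray temperature, which should be 20 °C. Refrigeration seems protective, but very apolar esters can slowly leave solution in the cold, even with MTBE present. At 10 °C, a rich extract may lose about half its diester signal in six hours. Crystallization is the probable cause, although it is unproven, and the rate will likely depend on the extract.

Control oxidation by extracting with 0.1–0.2% butylated hydroxytoluene, and store the dried residues at −20 °C. Just before analysis, dissolve each in one volume of MTBE, add two volumes of ethanol, and filter. Begin with 0.9 mL per 50 mg of fresh tissue.

Before assessing repeatability, inject the richest extract hourly, from loading until the batch would end. Regress each compound's area on hours elapsed, and calculate drift in percent per hour as 100 × slope / intercept. If diesters fall while free xanthophylls stay level, warm the vial to room temperature, mix, and reinject. Recovery points to precipitation, which calls for a warmer tray, dilution, or as much extra MTBE as peak shape permits.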